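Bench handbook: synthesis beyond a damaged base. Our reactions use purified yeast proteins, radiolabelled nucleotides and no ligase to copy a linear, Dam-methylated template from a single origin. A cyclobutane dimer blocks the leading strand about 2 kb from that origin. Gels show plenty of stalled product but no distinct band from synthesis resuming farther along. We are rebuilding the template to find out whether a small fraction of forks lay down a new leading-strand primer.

Enrich these daughters through their single-stranded gaps, which escape restriction digestion.

1. Place unique sites for three different duplex-specific enzymes about 20, 50 and 85 nucleotides past the dimer. This matters most. Clustering sites beside the lesion seems to protect short gaps, but lagging-strand daughters can resist a cut there and exaggerate restart. Re-priming gaps can exceed 85 nucleotides, so many survive wider cutting.

2. Leave about 5 kb beyond the dimer. Daughters unwound without restart then run ahead of full-length DNA, whereas with a few hundred bases they comigrate.

3. After replication, cut near the origin, because scattered start sites otherwise blur strand lengths.

4. Electroelute full-length DNA from a native gel. Treat aliquots with DpnI, which destroys unreplicated template, plus the nearest enzyme, the nearest two, or all three.

5. Run each digest natively, then in a denaturing second dimension, to identify strands in the resistant full-length band. The stalled strand equals the distance from the origin-proximal cut to the dimer, here about 2 kb. The restart strand equals the dimer-to-end distance minus the gap, just under 5 kb. Okazaki fragments of a few hundred nucleotides betray lagging-strand daughters. A distant downstream cut cannot distinguish these contaminants, since they are duplex there too.

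6. Select the shortest window that clears Okazaki fragments and keeps both leading-strand products. Report a lower bound, because gaps ending before the farthest site are lost.

7. Confirm that both products vanish with undamaged template and when an essential origin-firing factor is omitted. Replication-independent labelling also gives full-length signal.

The distances come from qualitative evidence in one system, so rely on your own digest series. Reduced salt with polymerase delta present may lessen contamination, for unknown reasons. Very short gaps go undetected, so recalibrate for other primases, and skip enrichment if restart strands become directly visible.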